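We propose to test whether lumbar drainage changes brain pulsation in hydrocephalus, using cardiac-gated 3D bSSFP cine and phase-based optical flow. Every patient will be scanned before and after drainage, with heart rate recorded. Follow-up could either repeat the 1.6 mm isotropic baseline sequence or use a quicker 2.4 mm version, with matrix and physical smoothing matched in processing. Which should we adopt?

Review: Variation between patients is the customary concern, but each serves as their own control.

The second option alters the sampling scale between paired measurements that derive motion from intensity. In any such measurement, bigger elements take in more unlike material, and shifts in its brightness can imitate displacement.

These patients have extensive borders between brain and ventricular fluid, and only the follow-up would sample them coarsely. An artificial rise could be attributed to drainage, or cancel a true reduction.

I recommend repeating the baseline sequence. It is unsafe to suppose that larger voxels merely damp the motion: past about 1.8 mm they can increase this method's estimates of brain displacement, even with the proposed matching. Partial volume is suspected rather than demonstrated, and no correction is available. Specify 1.6 mm for both visits, keep all processing settings fixed, and allow enough scanner time for the longer follow-up.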